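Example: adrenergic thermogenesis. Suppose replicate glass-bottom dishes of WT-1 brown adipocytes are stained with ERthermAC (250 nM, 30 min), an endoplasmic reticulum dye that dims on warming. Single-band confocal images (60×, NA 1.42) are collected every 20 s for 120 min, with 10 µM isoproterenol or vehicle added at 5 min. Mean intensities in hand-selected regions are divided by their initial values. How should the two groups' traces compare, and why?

Let's put the timescales side by side. Isoproterenol at 10 µM is ample to saturate the adrenergic response. Cyclic AMP rises within roughly a minute, while lipolysis and fatty acid activation of UCP1 develop over minutes to tens of minutes. Stored triglyceride should outlast the recording, and 20 s sampling easily resolves the response.

Could shape changes produce the dimming? Our optical section is roughly a micrometre thick, so local ER movement can alter a small region's intensity. But to get, say, a 20% fall across a broad cytoplasmic region, we would need a net loss of about a fifth of its stained ER, repeated across cells. These are adherent, lipid-laden cells with ER throughout the cytoplasm, so modest movement brings ER into the section as well as out. We expect mostly scatter, while major rounding or focus loss would show in the images.

We also collect about 360 frames, so some bleaching or dye loss may accumulate. Both groups share that exposure, making it a poor explanation for a separation that follows drug addition.

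We therefore expect both traces to start at 1, with vehicle staying nearly flat or drifting gently down. The isoproterenol trace should fall clearly below it over tens of minutes, as the dye reports stimulated, uncoupled respiration. Individual cells may drop at different times, smoothing the average. We can read this as a relative thermogenic response, although single-band intensity alone does not establish a temperature rise in degrees.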